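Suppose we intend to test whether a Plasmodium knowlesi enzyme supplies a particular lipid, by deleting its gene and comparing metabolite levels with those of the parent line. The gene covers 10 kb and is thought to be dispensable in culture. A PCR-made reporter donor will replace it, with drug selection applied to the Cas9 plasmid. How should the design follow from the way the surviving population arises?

The drug selects the plasmid, so survival does not guarantee editing. With E edited and U unedited survivors, the quantity that matters is f = E/(E + U).

Removing a length L with one central cut places each homology arm L/2 away, here 5 kb. In P. knowlesi, f declines gradually over such distances, and longer arms offset much of the decline. The 400 bp arms that serve beside a cut give a small, erratic f at 5 kb, while 800 bp arms give roughly one half.

A bulk extract would then blend mutants with parasites that still make the enzyme, masking any lipid change. A junction band shows only that E exceeds zero. Hence use one central guide and 800 bp arms, then clone, checking for integration and loss of the gene.

Is success assured? The gentle decline and partial rescue are solid for one guide at one dispensable locus, but are not established at others. An occasional guide also fails outright and must be replaced. Proceed with this design, and measure lipids in verified clones.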